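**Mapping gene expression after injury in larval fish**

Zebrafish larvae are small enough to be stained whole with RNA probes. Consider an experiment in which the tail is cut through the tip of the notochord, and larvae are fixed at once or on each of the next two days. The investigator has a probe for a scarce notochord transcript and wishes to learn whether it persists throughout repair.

Colour requires both a transcript and a route by which reagents can reach it. The sheathed notochord is hard to penetrate, and the route opened by a cut closes with healing. A protocol chosen on new wounds can therefore make continuing expression seem to vanish. Establish the protocol on healed larvae instead.

In Xenopus tails, detection after healing can be restored by combining 15 minutes of proteinase K, washes of 10 minutes each in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. This recipe has only qualitative support in frogs and needs testing in fish. Vary the enzyme around 10 µg/mL at room temperature, seeking notochord signal with the regenerating tissue intact. Reduce development if sense-probed larvae gain colour, and carry newly cut larvae as positive controls.

Uninjured larvae cut after fixation show whether opening the tissue alone uncovers signal. Verify apparent losses with a reporter or by hybridizing sections. Even under improved conditions, intensity cannot be compared between days as a measure of abundance.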